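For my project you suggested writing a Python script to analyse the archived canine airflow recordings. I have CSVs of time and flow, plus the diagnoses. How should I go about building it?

Get one recording working from start to finish before looping over the archive. Use pandas, NumPy, SciPy and Matplotlib, with separate functions to load, clean, detect breaths and measure them. Keep dog ID, filename, diagnosis and weight, if available, in one table.

First plot flow against time and confirm the units, sampling rate and which sign is inspiration, as these can vary across an archive. Correct any zero offset and filter lightly with butter and sosfiltfilt, starting around 10 to 15 Hz for data sampled at 100 Hz or more.

Detect breaths from zero crossings, requiring inspiration to be sustained and exceed about 10% of typical peak flow so that noise doesn't end expiration early. Integrate each breath separately with cumulative_trapezoid to limit drift. Reject coughs, panting and breaths whose inspired and expired volumes differ by more than about 10 to 15%.

Measure rate, tidal volume, inspiratory and expiratory times, peak flows and flows at half volume. Severe bronchial collapse can produce a long, low-flow tail that flow-volume loops hide. If you have such cases, add the fraction of expiration left once flow falls below 25% of its peak, and the area under remaining volume against time, divided by tidal volume × expiratory time. A tail raises the first and lowers the second, but so can a resting pause, and neither is validated for diagnosis.

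Take medians over roughly ten good breaths per dog, then plot by diagnosis before trying any model. Keep each dog's data together in any training and test split.

Have the script save a plot of every trace with its breath markers, and check several against hand counts, blind to diagnosis. That catches most bugs.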